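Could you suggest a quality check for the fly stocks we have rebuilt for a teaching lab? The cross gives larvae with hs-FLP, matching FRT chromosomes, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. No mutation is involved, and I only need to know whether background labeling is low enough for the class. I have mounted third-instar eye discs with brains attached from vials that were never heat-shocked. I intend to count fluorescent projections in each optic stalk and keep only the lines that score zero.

The stalk you are inspecting also carries Bolwig's nerve, and with GMR-Gal4 this larval optic nerve is expected to express GFP even when Tub-Gal80 is present. A good line should therefore show one fluorescent bundle entering the brain without any clones. Your rule could discard working stocks while keeping those that have lost the reporter.

Image the whole disc, stalk and lobe. Look for a bundle that arrives from the mouth-hook region, has no cell bodies in the disc and ends in the larval optic neuropil. Then sort the preparations as follows.

1. If only that bundle glows, record zero retinal axons and pass the preparation.
2. If the entire photoreceptor field glows, suspect missing Gal80.
3. If nothing glows, check for a torn nerve, a shallow stack, or an absent driver or reporter.

Keep a passing image to show students which bundle to leave out of their counts. This expectation rests on limited qualitative evidence, and its cause is untested, so examine several unshocked larvae per line before throwing anything away.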